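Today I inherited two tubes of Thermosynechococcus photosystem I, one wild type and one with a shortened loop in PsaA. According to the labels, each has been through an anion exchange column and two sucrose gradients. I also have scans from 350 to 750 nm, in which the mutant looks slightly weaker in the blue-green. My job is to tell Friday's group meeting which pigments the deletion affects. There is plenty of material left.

A quick subtraction could have me announcing carotene loss when the wild type simply carried more loose carotenoid through purification. I need to see what survives further cleaning. I'll run both samples side by side through another gentle 10–30% sucrose gradient, collect the same oligomer and rescan. After baseline correction, I'll scale each spectrum's 550–750 nm area to its chlorophyll count and overlay mutant minus wild type from both stages. If the 350–520 nm signal disappears while the red difference holds, I'll attribute it to carryover. Only persistent features go on Friday's candidate list.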